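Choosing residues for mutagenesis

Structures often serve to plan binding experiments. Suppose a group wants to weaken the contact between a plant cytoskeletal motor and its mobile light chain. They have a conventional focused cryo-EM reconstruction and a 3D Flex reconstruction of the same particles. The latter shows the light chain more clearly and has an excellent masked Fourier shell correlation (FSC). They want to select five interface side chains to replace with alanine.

Half-maps that share a deformation model can share noise, and tight masking can conceal it. Before choosing residues, plot both reconstructions' unmasked FSC to Nyquist. A high-frequency plateau or rise found only after flexible refinement makes detail at or beyond its onset unreliable. In that event, fit only the mobile chain in the flexible map, filtered to its local resolution, which must be clearly coarser than the onset. Refine the full model against the conventional map with reference restraints. Such a fit locates a surface to scan, but cannot identify individual side-chain contacts.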